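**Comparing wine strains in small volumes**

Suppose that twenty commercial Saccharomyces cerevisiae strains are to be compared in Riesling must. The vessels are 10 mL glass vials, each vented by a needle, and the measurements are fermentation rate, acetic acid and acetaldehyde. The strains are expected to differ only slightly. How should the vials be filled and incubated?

Begin with 5 mL, left motionless at 24 °C. Shaking this volume speeds fermentation and usually lowers acetic acid, but loosens replicate agreement. Shaking 3 mL scatters replicates further and drives both compounds far above wine concentrations, although mean CO2 curves look ordinary.

Because laboratories differ in their results, first ferment six still and six shaken (175 rpm) 5 mL vials of one strain. Check concentrations against wine, roughly 0.2–0.6 g/L acetic acid and 20–80 mg/L acetaldehyde. Adopt still incubation if concentrations are plausible and both standard deviations and coefficients of variation are clearly lower.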